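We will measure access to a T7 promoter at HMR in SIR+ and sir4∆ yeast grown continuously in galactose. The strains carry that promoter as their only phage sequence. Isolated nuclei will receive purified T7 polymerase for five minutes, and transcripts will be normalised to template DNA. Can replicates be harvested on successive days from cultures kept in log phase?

Unequal recovery of nuclei would be the usual objection, but normalising to DNA handles it. The schedule does resemble experiments that look too late, as when a delayed secretion block misses a monkey cell's brief interferon burst.

For an early effect to fade, though, something must already have started it. In yeast with galactose-inducible T7 polymerase, growth in galactose means prolonged exposure, and repression slips from about 200-fold at two hours to about 2.5-fold. Those strains need raffinose pre-growth and early sampling.

Yours have no polymerase gene. Galactose is simply their food, and every sample meets the enzyme for the same five minutes, however long the culture has grown. Keep the medium, harvest on successive days as proposed, and process each SIR+ and sir4∆ pair together.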